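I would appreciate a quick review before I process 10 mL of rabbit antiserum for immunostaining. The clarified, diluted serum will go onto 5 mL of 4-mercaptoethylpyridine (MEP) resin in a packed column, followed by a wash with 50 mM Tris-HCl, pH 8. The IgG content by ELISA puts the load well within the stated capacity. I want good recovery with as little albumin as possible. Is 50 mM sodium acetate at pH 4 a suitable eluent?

Eluting with 50 mM acetate at pH 4 is standard for MEP, and its weakness is that it can release very little antibody from concentrated particles mixed with a single portion of buffer. At around 20 mg/mL, such batches may need 0.5 M acetate, at a cost in purity.

Your resin is in a packed column, so that concern does not apply. Fresh eluent keeps arriving, bringing the bed to pH 4 and carrying released IgG away. Go ahead with your buffer, since a stronger one would risk the albumin carryover you want to avoid.

Load the serum and wash until the absorbance at 280 nm settles. Apply the acetate at the supplier's recommended flow rate, collecting fractions until the peak has passed. Neutralize them promptly with Tris, inspect them by SDS-PAGE, and pool the clean ones.

MEP does not behave identically in every lab, so verify recovery on this first run. Divide the eluted IgG by the amount loaded minus that in the flow-through and wash, measuring each by ELISA.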